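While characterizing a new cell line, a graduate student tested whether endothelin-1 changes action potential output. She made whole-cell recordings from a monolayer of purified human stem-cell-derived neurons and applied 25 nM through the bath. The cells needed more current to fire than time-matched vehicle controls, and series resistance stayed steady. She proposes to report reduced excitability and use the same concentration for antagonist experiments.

Data like these arise when a treatment changes how much injected current a neuron needs to reach threshold, or when the recording itself deteriorates. In acute slices, endothelin-1 at 1 nM and above can cause such deterioration by constricting embedded vessels, so doses there are held to about 200 pM. Her purified neuronal monolayer has no vessels. The vascular restriction is irrelevant, and her reading is reasonable given the steady recordings and matched controls.

She can continue at 25 nM. Using separate coverslips, she should interleave vehicle, peptide alone, peptide with the ETA blocker BQ-123, peptide with the ETB blocker BQ-788, and each blocker alone. The blockers should go on first, at concentrations suited to competing with her agonist dose. She should deliver identical 500 ms current steps throughout, retain cells whose series resistance stays within 15% of baseline, and compare changes in threshold current and firing rate across independent differentiations. A blocker that prevents the shift, after allowing for its own effect, implicates that receptor in her cells.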